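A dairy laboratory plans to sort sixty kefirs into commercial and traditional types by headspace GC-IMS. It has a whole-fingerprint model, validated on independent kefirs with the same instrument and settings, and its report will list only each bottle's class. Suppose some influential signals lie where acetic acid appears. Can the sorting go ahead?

A fingerprint records intensity by retention and drift time. One compound can give several peaks, so others can jointly imitate it. On one setup, ethyl acetate and diacetyl mimic three acetic acid peaks, while hundreds of mg/L of acid in kefir can go unseen. Results vary between laboratories, so before naming those peaks, check all three standards and similar kefirs with at least as much assayed acid.

This model, however, turns intensities directly into classes without naming compounds. Whichever compound supplies a peak, the input and therefore the class stay the same. Sort the kefirs as planned.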